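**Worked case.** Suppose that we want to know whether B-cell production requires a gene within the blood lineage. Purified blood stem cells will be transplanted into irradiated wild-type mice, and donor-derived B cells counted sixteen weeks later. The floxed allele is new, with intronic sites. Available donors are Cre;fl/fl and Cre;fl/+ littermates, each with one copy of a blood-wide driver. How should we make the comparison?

Cre toxicity is the customary worry, but both donors carry the same dose.

Less obviously, the groups differ in their groundwork as well as their treatment, and groundwork can produce effects for which treatment gets the credit. Plant stems shaken in medium with solvent, for example, sometimes double their chromosomes without the doubling drug. Similarly, a floxed allele can be almost null without Cre, however clean its design and qPCR.

To misplace a requirement, though, the faulty allele must be present outside the targeted lineage. These hosts are wild type, so any impairment, whether from insertion or excision, is confined to the graft's descendants.

Compare the two available genotypes. Transplant equal cell numbers into randomized hosts, treat donors as replicates, and read a B-cell deficit as support for a requirement within the blood lineage.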